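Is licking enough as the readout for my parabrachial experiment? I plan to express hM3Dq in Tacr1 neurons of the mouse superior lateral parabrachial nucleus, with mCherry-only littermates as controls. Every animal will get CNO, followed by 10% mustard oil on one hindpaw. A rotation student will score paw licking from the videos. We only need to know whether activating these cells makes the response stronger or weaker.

Best answer: Yes, licking will answer that question.

There is a neighboring experiment in which it would let you down. When the stimulus is a hindpaw clip, licking bouts during the pinch drop whether you activate these cells or silence them. Activated mice shake the paw more and go on licking once the clip is gone, so a bout count alone makes their heightened response look like analgesia. Anyone using a clip needs to time shaking and watch past removal.

You are using mustard oil, though, and with that stimulus licking follows the direction of the response. It goes up when these neurons are activated and down when they are silenced. Expect activation to give roughly twice the control level or more.

Film a baseline after CNO so you can see whether dosing alone provokes licking. Then apply the oil in the same way to every mouse, record for the same length of time, and give your student coded videos. Compare licking between the hM3Dq and mCherry groups, and report an increase as a stronger response.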